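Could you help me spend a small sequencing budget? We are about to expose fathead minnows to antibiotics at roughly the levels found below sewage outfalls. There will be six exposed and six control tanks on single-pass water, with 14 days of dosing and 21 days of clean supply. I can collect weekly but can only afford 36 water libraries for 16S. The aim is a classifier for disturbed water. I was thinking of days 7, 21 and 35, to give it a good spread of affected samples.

I would change those dates, because all three could miss the effect. A low-dose shift in water may need two weeks to become clear, and it can fade within a week of washout even though the fish's skin is still altered. Your positives could resemble controls, leaving the model to learn tank identity and give false alarms. Here is my plan.

1. Collect, filter and freeze every week, including before dosing.
2. Use twelve libraries on day 14, while the drugs are still flowing. This is your likeliest real contrast.
3. Use twelve on day 0. Put the last twelve on day 21 to see whether the signal fades. Choose day 7 instead only if early detection matters more.
4. Enter baseline and control samples as undisturbed. Exposed day 14 samples become disturbed after confirmation. Exposed day 7 samples are uncertain, and washout samples start as "no detectable disturbance". Store exposure history separately.
5. Hold back two tanks per treatment. For the other eight, rarefy to a common depth, compute Bray–Curtis dissimilarities and run PERMANOVA within each date, permuting whole tanks. Comparing only with day 0 would confuse treatment with ordinary drift.
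6. Let that comparison settle the labels. Look for exposed-to-control distances beyond those between controls and those seen at baseline. Promote washout samples to disturbed only if they retain this excess, and drop unclear sets from training.
7. Judge R², the treatment sum of squares divided by the total, against its chance average of 1/(n−1), here one seventh. Keep four training tanks per group, since three cannot yield p below 0.1.
8. Score the held-back tanks. You want an increase during exposure and a decrease after washout.

Treat my timings as a starting guess from sparse evidence, and use the spare filters if your data disagree. They would need measuring afresh with recirculation, ponds, therapeutic doses or lingering residues. Water that matches the controls also cannot establish that the minnows are back to normal.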